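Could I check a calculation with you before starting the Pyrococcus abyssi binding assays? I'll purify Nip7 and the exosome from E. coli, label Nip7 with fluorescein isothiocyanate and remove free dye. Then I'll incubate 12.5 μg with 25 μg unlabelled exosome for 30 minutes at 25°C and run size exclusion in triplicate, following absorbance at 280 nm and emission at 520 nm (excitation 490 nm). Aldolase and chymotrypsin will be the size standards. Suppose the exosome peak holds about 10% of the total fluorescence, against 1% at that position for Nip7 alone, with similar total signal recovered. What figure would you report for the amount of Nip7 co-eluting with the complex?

Your calculation assumes that the share of fluorescence tracks the share of Nip7, so I'd look first at the dye. Fluorescein can change brightness on binding, and its emission depends on pH. Both peaks elute in the same buffer, though, and dye spread over several amines is unlikely to be strongly quenched at every site. Similar total signal argues against major losses, although it is only a loose check on a small bound fraction.

Labelling also removes positive charge from lysines, which could weaken binding or make Nip7 aggregate. The Nip7-only run limits aggregates and tailing at that position to 1%, and light labelling should leave most binding surfaces intact. Dilution on the column may release some bound protein, but that matters for estimating affinity, whereas you are asking what co-elutes.

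Subtracting the background gives 10% minus 1%, or 9% of 12.5 μg. At roughly 20 kDa, that is about 55 pmol of Nip7 against roughly 100 to 150 pmol of exosome, depending on its composition, so the amount is physically reasonable.

I'd report about 1.1 μg of labelled Nip7, or 9% of the input, co-eluting with 25 μg of exosome under these conditions.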